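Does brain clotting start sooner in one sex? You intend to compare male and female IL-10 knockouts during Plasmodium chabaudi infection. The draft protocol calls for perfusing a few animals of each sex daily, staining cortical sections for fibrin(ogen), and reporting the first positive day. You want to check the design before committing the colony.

**Likely problem:** Both dates may come out late, hiding an early difference. In this model, day-3 coagula are transient and flowing. Live imaging reveals them, while perfused sections remain equivocal. By day 7, many thrombi are stationary and either method finds them.

**Fix:** Date onset in living animals, with uninfected controls of each sex.

1. Inject 100 µL of Alexa 488 fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours before imaging. Mark plasma with 2% Evans blue (4 mL/kg intraperitoneally).
2. Under anaesthesia, collect two-photon stacks at 4–6 sites through thinned skull, plus recordings of 15–45 minutes.
3. For each sex, find the earliest day on which coagula exceed control levels. That date applies to the superficial cortex.

**Tempting shortcut:** Leaving out perfusion may not rescue the sections. Nobody has shown that it flushes these coagula away, and a section might miss such brief events anyway.

**Action:** Schedule both sexes for imaging on days 1, 2 and 3, and reserve histology for comparing their day-7 thrombi.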